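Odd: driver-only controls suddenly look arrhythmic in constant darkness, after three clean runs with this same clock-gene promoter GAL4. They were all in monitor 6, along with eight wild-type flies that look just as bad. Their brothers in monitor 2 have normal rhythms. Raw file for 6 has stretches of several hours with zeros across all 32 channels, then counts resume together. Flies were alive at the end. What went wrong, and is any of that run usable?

Monitor 6 almost certainly lost its connection or power intermittently. All 32 flies won't stop and restart together, and those blocks of false zeros can wreck a periodogram.

The likeliest culprit is a loose or damaged cable or jack, followed by a bad splitter port or power connection, then the monitor's own board. Check the status column in the raw file, where 1 means a valid reading in DAMSystem3, and see whether other monitors have gaps at the same times. Then replace the cable, move 6 to a known good port, and record spare flies for two or three days, gently wiggling the connectors while watching the live status. If it still drops out, send it for repair.

Monitor 2 is usable, as is any other monitor without gaps. For 6, mark the gaps as missing and don't interpolate. If five or more uninterrupted days in darkness remain, analyse those. Otherwise, Lomb-Scargle on the valid bins can give a supporting period estimate, provided the wild types come out rhythmic. Don't use gapped records for sleep, total activity or rhythm strength.

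If the brothers in monitor 2 give you enough driver-only controls, I'd simply exclude all of monitor 6 and record why. If not, repeat with all genotypes together. Next time, split each genotype across monitors and check the raw files after the first day.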